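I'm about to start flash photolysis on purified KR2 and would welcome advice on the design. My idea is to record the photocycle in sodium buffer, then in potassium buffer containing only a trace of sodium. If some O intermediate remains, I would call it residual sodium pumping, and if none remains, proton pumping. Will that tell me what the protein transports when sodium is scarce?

Add a potassium-free buffer with the same trace of sodium and the same pH, and identify the ion by measuring transport. Your two buffers can show that a large signal needs sodium, but they cannot explain the remainder. When KR2 is in detergent at pH 7.2 with 1 mM sodium, O is almost invisible until 110 mM KCl is included, whereupon a small signal appears. The likely explanation is that potassium is a weak substrate.

Begin by preparing 50 mM Tris-HCl, pH 7.2, containing 1 mM NaCl. Make a second version that also contains 110 mM KCl. Exchange portions of the same protein into each, so that they end up with equal sodium, and retain your sodium-rich sample for reference.

Next, record O at equal protein concentration and flash energy. Take the amplitude with KCl minus the amplitude without. That number says how much of your remainder depends on the added salt, without saying why.

Then check the nature of the effect in your hands, because results are mixed across labs. Try an otherwise identical sample with 110 mM chloride salt of N-methyl-D-glucamine (NMG), a large cation that the pump does not carry. If KCl repeatedly gives more O than NMG does, that would favour a cation-specific effect.

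Finally, take your transport question to whole-cell voltage clamp. Use eKR2 or another membrane-targeted version, since currents from unmodified KR2 in mammalian cells are negligible. An outward pump draws its substrate from inside the cell, so change the intracellular solution, substituting NMG for sodium, and compare photocurrents. This step matters most for your aim, because a vanished O signal neither proves nor excludes proton pumping.

Describe the photocycle from the matched spectra, and let the electrical recordings decide what you say about the ion.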